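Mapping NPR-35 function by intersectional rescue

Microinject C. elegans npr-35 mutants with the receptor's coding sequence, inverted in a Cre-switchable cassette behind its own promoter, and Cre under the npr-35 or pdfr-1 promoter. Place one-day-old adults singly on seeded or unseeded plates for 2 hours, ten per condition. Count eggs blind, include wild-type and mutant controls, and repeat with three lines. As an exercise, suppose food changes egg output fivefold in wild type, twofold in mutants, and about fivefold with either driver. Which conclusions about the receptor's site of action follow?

Let's draw two overlapping circles for the promoters. We get receptor where the npr-35 promoter is active and Cre has flipped the cassette. The npr-35 driver restores the whole first circle, while the pdfr-1 driver restores only the overlap.

Could the cassette rescue without Cre? Injected DNA forms multicopy arrays, so a rearrangement or neighbouring promoter might yield some sense transcript. But the inverted sequence cannot encode receptor from its intended promoter, and accidental expression would have to reach the right cells strongly enough to restore the full response across three lines. That is unlikely, and a cassette-only line would confirm it. We should also remember that flipping is lasting, so the overlap includes cells that expressed the pdfr-1 driver earlier in development.

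We can conclude that restoring NPR-35 corrects the mutant defect, and that expression in the npr-35 cells with current or past pdfr-1 promoter activity is sufficient for the normal fivefold food response. We have not shown that those cells are necessary, identified an individual neuron or implicated PDFR-1 signalling itself. The mutants' remaining twofold response also indicates, if the allele is null, that some food regulation bypasses NPR-35.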